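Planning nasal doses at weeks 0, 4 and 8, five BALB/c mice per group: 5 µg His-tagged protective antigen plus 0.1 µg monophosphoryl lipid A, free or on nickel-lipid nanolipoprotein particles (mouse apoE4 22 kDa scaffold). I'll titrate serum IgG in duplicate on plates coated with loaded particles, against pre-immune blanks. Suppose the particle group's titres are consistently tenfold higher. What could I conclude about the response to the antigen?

If I picture a B cell in the nasal lymphoid tissue, free antigen reaches me sparsely as mucus clears it, often separately from the small dose of adjuvant. Particles bring me and nearby dendritic cells both together, so a much stronger response is plausible.

My worry is that the plate displays the whole particle, which only one group has seen, and pre-immune blanks cannot reveal induced anti-carrier antibodies. But as a B cell recognising mouse apoE, I have met that protein all my life and am probably tolerant, with little T cell help available. Bound antigen could lend me some help, and the nickel lipid could act as a hapten. Still, to explain the whole difference, carrier antibodies would have to supply about nine tenths of the signal, which is unlikely beside a large, immunogenic foreign protein. Since E4 is normally a human isoform name, I would confirm that the construct really has the mouse sequence.

With a mouse scaffold, I would conclude that particle delivery raised serum IgG against the tagged antigen roughly tenfold. Wells coated with antigen alone and with empty particles would confirm that cheaply. Neutralisation, mucosal IgA and protection would need their own measurements.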